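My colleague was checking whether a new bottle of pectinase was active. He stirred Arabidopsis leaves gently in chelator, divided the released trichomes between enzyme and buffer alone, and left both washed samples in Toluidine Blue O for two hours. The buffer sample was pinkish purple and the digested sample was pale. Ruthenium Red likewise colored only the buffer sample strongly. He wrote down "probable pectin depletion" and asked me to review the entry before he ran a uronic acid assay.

His interpretation is sound. Pale stirred trichomes are misleading after only a few minutes in Toluidine Blue O, probably because intact walls delay its entry. They need around an hour to develop the color that vortexed cells show in five minutes.

His samples had two hours, and the identically isolated control stained well, so insufficient time does not explain the difference. Weak Ruthenium Red staining points the same way. He should keep the entry and assay equal amounts of washed wall material from both samples to confirm the loss chemically.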